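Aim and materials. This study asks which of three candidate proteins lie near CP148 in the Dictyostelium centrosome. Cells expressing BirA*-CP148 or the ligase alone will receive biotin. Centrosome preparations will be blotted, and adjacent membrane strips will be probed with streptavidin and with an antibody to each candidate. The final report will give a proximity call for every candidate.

Decision rules. Intensity will not be converted to distance, because poor biotin acceptance can leave a close neighbor, or the bait itself, nearly unlabeled. Any candidate that is present but faint will be given the ligase and tested as bait.

Strong labeling above control in either direction will count as support for proximity. A candidate that labels CP148 strongly, but itself and its endogenous form weakly, will be recorded as a probable poor substrate, like γ-tubulin in this organism. Good self-labeling will prompt a review of tag placement and abundance. Pairs negative both ways will be reported as unresolved.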